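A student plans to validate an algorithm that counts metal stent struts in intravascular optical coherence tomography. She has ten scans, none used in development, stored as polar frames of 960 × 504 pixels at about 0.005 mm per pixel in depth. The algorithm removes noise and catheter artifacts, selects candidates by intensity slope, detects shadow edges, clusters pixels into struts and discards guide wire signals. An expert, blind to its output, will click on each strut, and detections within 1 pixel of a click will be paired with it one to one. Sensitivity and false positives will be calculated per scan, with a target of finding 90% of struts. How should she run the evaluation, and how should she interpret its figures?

The figures depend on what counts as a match. One pixel in depth is about 5 µm, whereas axial resolution is typically 10–20 µm and a strut is roughly 100 µm wide. Its bright reflection covers several pixels in each direction. A click and a correct detection can therefore lie on the same strut yet be several pixels apart, especially if the expert marks the center and the algorithm marks the leading edge. Each such pair would count as both a miss and a false positive. If just over one in ten pairs did this, even a perfect detector would fail the target, and considerably more probably will.

Reliance on one expert matters less. Metal struts have conspicuous reflections and shadows, so observers should mostly agree on their presence. Ambiguous struts could affect a borderline result, but the main disagreement will concern exactly where to click.

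She should replace the one-pixel rule before examining the test output. A reasonable starting tolerance is roughly 0.05–0.1 mm, comparable to strut size and below the usual spacing, checked against repeat clicks on development images. Distances should be calculated in Cartesian coordinates, because angular pixel width grows with radius, and pairing should remain one to one. She can then compare per-scan sensitivity with 90%, reporting false positives alongside it and localization error separately. As written, the evaluation would probably give low sensitivity and many false positives that mainly reflect click precision.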